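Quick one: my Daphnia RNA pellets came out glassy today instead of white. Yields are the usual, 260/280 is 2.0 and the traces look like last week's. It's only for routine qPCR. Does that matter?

No, it doesn't matter, so go ahead with the qPCR. Clean RNA often forms a clear, glassy pellet. Whiteness depends largely on how much salt or other material comes down with it and how wet it is, so a slightly better wash or longer drying can change the look. With your usual yield, a 260/280 of 2.0 and unchanged traces, there is no reason to re-extract or add a cleanup.

Use your normal RNA input and the usual no-RT and no-template controls. The only practical nuisances with glassy pellets are that they are easy to lose and, if overdried, slow to dissolve. Your yields suggest neither happened today, but a few habits help with future batches.

1. Spin the tubes with their hinges facing outwards, so you know where the pellet is even when you can't see it.

2. Air-dry for only about five minutes after removing the last of the ethanol.

3. If a pellet is slow to dissolve, warm it in RNase-free water at 55 to 60 °C for up to ten minutes, then mix and put it on ice.

4. For very small samples, add about 10 µg of RNase-free glycogen at the precipitation step to make the pellet easier to find. It won't interfere with the qPCR.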